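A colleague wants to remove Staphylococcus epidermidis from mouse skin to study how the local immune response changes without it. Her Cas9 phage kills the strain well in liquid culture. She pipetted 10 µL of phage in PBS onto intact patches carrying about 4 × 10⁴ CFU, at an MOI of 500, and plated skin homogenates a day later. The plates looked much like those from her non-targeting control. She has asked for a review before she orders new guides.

The new guides should wait, because this attempt may never have given the present one a chance to act. A drop that size is gone from skin in around 15 minutes. That may be long enough for attachment and injection, but the bacterium must then build Cas9 and its guide, and killing takes hours. Drying probably suppresses this expression, in which case extra phage is unlikely to help. She should repeat the work in a hydrogel that keeps the patch moist.

1. Pick a sterile, water-based gel free of antimicrobial additives. Check that the phage stays active in it and that the strain survives in gel alone.
2. Multiply MOI by CFU at treatment to get the dose, here 2 × 10⁷ particles. Dividing by 0.01 mL gives a required stock of 2 × 10⁹ per mL.
3. Just before dosing, gently combine 10 µL of stock with roughly 40 µL of gel. Make matching non-targeting and phage-free gels, since moisture alone can alter growth. Keep both phages in PBS as a test of the vehicle.
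4. Anesthetize each mouse, deliver the gel with a positive-displacement pipette, and coat the full colonized area.
5. Leave the coating wet. Let the animal recover by itself without loose bedding before it goes back to its cage.
6. Before the main run, time how long patches remain moist against the time needed for killing in culture. If the gel dries too soon or is licked away, add more or fit non-absorbent covers in all groups. Collect bacteria from the covers at harvest.
7. Within each vehicle, calculate killing as non-targeting mean log₁₀ CFU minus targeting mean log₁₀ CFU.

This advice rests on limited work with freshly applied S. aureus and is untested in her species. Gel might also help by improving retention or contact. Killing in gel but not in PBS would show that her guide works, whichever explanation holds.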